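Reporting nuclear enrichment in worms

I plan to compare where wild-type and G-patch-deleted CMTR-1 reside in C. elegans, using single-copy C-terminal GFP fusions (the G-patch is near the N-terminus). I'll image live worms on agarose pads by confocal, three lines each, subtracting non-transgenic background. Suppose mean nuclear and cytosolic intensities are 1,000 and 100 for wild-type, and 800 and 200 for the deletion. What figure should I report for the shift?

Your readout tracks the local concentration of fluorescent GFP, so dividing nuclear by cytosolic intensity within each cell removes differences in overall expression and illumination. If the deletion had no effect on localization, a dimmer line would be dimmer in both compartments and keep the same ratio. Here the nucleus falls while the cytosol rises, which simple scaling cannot explain.

The tag could conceivably disturb CMTR-1, but both constructs carry it at the same position, far along the sequence from the G-patch, and the wild-type fusion is strongly nuclear. To create this difference, it would have to affect the deletion selectively, and nothing suggests that. A rescue test would support claims about function, but you don't need one to compare these fusions.

Other green signal could also raise the cytosolic value. You are already subtracting autofluorescence. Free GFP would spread through both compartments, but to turn a ratio of 10 into your mutant's value it would need to contribute about 130 units, or two-thirds of the cytosolic signal. That requires substantial cleavage specific to the deletion, which is possible but not the likely reading.

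Report that the nuclear-to-cytosolic ratio falls from 10 to 4, a 2.5-fold reduction in nuclear enrichment, or 60%. Calculate it per cell in matched cell types, and summarize by worm and line. The deletion protein remains nuclear-enriched. The 60% describes a concentration ratio, so don't present it as the fraction of protein leaving the nucleus, which would require compartment volumes.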